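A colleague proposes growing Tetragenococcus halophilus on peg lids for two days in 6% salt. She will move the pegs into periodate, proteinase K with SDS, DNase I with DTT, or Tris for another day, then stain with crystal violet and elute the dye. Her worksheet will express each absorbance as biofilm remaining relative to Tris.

The worksheet could mistake stronger dye binding for more biofilm. In comparable biofilms grown in ordinary wells, periodate and proteinase K with SDS increase staining, while DNase I with DTT decreases it. Pegs may respond differently, so each reagent needs companion pegs in its entire buffer, additives included. Tris alone leaves enzyme and additive effects entangled.

Have the worksheet report relative staining against those companions, and accept no increase as proof of growth or of a polymer's absence. With those changes, proceed with DNase I as the first choice for reducing the signal.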